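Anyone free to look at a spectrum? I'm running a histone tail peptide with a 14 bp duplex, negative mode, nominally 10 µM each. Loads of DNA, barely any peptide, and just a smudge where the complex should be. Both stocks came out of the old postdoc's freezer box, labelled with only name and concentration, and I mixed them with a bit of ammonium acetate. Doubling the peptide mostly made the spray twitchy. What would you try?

I'd desalt both stocks separately first. The peptide is probably a TFA salt and the duplex may be in sodium annealing buffer, which would explain the smudge and the twitchy spray. Weak free peptide is common in negative mode for something that basic, though not inevitable.

Give the DNA five washes with 200 mM ammonium acetate in a 3 kDa filter. The peptide may pass through that, so use 500 to 1,000 Da dialysis, or C18 and drying. Keep the flow-through, since histone tails retain poorly. On the off chance that the stocks were made in D₂O for NMR, this cleanup in ordinary water removes that too. A high D₂O fraction can suppress peptide signal in negative mode, probably by increasing sodium adduction.

Then spray each alone, the peptide in positive mode, to confirm the masses. Ladders of 22 Da mean sodium, and 114 means TFA. Check the DNA by A260, and treat the peptide label as approximate.

Try 5 µM duplex in 150 mM ammonium acetate with 0.5, 1 and 2 equivalents of peptide, using low-binding tubes, gentle source settings and both polarities. The complex may well look better in positive.

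The other suspect is peptide condensing the DNA. Spin your current mixture and compare A260 before and after. If it drops, stay at or below one equivalent and try 250 mM ammonium acetate. If either stock still looks bad alone after cleanup, reorder it.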